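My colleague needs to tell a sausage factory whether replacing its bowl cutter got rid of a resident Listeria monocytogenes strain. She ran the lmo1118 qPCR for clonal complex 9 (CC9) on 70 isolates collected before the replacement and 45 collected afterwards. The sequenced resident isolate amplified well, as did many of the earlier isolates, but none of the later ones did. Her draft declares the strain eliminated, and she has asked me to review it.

The conclusion is premature, because nobody has identified the 45 later isolates. Near-identical members of one CC9 clone can differ in whether they carry lmo1118. A surviving pocket without the gene would produce exactly these results, however well the control amplified.

Before signing off, I would ask for the following work.

1. Run known positives and negatives for each assay at the samples' DNA concentration, and set each cycle threshold (Ct) cutoff just above the early cluster of true positives.
2. Test the negatives from both periods for the factory's other complexes, commonest first. Dismiss an isolate only when it is clearly positive for one. Intermediate signals leave it unassigned.
3. Confirm the species of the unassigned isolates and sequence them, along with some earlier CC9 positives and a few dismissed isolates as a check.
4. Compare each genome with the resident reference, ignoring marker status.

A close match after the replacement would overturn the claim of elimination. If all 45 can be sequenced, that answers the question without extra assays. Until then, the draft should call them unresolved.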